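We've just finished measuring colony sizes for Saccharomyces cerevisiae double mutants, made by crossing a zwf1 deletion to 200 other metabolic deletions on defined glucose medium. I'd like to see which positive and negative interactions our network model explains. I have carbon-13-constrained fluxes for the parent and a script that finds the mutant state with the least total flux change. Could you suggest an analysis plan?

Replace the script's objective before anything else. Reactions written with small coefficients have large fluxes, so it protects them for no biological reason. Rewriting the same chemistry can create or erase interactions, including lethal ones. Metabolite turnover is immune because coefficient and flux change reciprocally.

1. Convert the network and parental fluxes to nonnegative forward and backward reactions.
2. Express each intracellular metabolite's turnover, cofactors included, as the sum of its producing fluxes, each multiplied by its coefficient.
3. For each genotype, disable the lost reactions and minimize the total absolute turnover difference from the parent, preserving mass balance and bounds.
4. Divide biomass flux by the parent's to get fitness f, and score interactions as f(AB) − f(A)f(B).
5. Multiply several equations by ten, divide their bounds and parental fluxes likewise, and confirm that fitness is unchanged.

Also run flux balance analysis maximizing growth, which needs no scaling fix. It may find fewer interactions with a larger share correct, but evidence is sparse, so score both against your colonies. Expect most interactions to remain unexplained.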